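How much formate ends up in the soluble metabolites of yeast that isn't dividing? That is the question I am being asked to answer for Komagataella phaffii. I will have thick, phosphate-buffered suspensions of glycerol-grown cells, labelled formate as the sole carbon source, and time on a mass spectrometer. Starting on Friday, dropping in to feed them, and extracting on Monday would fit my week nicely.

Friday to Monday is 72 hours, and that rules it out. Cells kept this way have less label in their free metabolites by then than they had after one day. Weekend visits won't rescue the plan, because the fall occurs even with repeated additions of formate. I would be reporting too little assimilation.

So I need two consecutive days. With a Tuesday start at 3 pm in 30 mM sodium ¹³C-formate, I'll check the residual concentration and return it to 30 mM at 10 pm, then at 8 am and 1 pm on Wednesday. Those are hours 7, 17 and 22. Whether other timings would do better is an open question, but these do the job. I'll treat a set of suspensions with unlabelled formate identically to get my baseline.

In the analysis I'll lead with serine, glycine and aspartate, and I'll insist on those if anyone proposes a later sample. Methionine doesn't fade with the rest, which makes it a misleading guide to timing.

Extraction goes in the diary for Wednesday at 3 pm, 24 hours in.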